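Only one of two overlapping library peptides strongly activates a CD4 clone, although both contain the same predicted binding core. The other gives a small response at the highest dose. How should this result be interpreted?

The most likely explanation is that the clone needs residues flanking the core, and only the stronger peptide supplies them. Class II molecules have an open groove, so neighboring residues can stabilize binding or contact the TCR directly. In overlapping peptides, the shared core often lies close to one end of the weaker peptide. The small response at the top dose fits the same epitope being presented or recognized less efficiently, so this is a common result and usually a useful mapping clue.

Start by aligning the two sequences. If the weak peptide has only zero to two residues on one side of the core, missing flank is the best bet. On the N-terminal side, native residues three or four positions before the core can add severalfold to potency, though not every epitope needs them. If it has ample flank on both sides, give more weight to a wrong prediction, with the true core extending beyond the overlap. The weak peptide might also bind preferentially in a competing register, which you can test by disrupting an anchor unique to that register and looking for a gain in activity.

The other cause worth excluding is peptide quality. Library peptides are often crude, and the weak one may be scarce, oxidized or poorly dissolved. Its slight activity could even be carryover from its active neighbor. Have both remade at over 95% purity with confirmed masses, and titrate them from about 1 nM to 30 µM on the same presenting cells with a matched solvent control. If the difference disappears, it was the material.

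In the same order, include a peptide with four native residues before the predicted core and three or four after it, and truncations of the strong peptide in one- or two-residue steps from each end. Full activity from the centered peptide, with gradual loss as the flank is shortened, supports a flank effect. Compare both EC50 and maximal response, since a short flank can worsen either. An abrupt loss well outside the predicted core suggests another register, which an alanine scan can help locate. A class II binding assay will distinguish poor binding from poor recognition if that matters.

Meanwhile, use the strong peptide, treat the core as provisional, and confirm that the clone responds to whole protein before calling the epitope naturally processed.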